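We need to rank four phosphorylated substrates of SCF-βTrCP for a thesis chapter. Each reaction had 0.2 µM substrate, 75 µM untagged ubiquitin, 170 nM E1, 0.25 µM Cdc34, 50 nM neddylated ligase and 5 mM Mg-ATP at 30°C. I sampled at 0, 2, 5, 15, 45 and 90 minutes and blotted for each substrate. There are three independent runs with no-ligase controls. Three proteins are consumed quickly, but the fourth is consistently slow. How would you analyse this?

You can rank them from the data you have. An isolated slow substrate needs retesting when the ubiquitin carries a His6 tag, because the tag can penalise some substrates and spare others. Your ubiquitin was untagged, so that explanation does not apply and the ordinary rate analysis is appropriate.

1. Choose exposures in which the unmodified band is below saturation, especially at time zero. Subtract local background in the same way for every lane.
2. Call that band's intensity U, and work out the converted fraction, 1 − U(t)/U(0), for each sample. Always use the zero point from the same reaction and blot. Avoid comparing the darkness of the ladders, since four antibodies will give four different responses.
3. Repeat the calculation for the reactions without ligase. This accounts for loss of the band that has nothing to do with βTrCP.
4. Fit the early, roughly linear part of each curve, then subtract the control slope over the same interval. The slow protein may allow a longer fitting window. If a fast protein is mostly gone by two minutes, give its rate as a lower bound.
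5. Fit the three runs separately and show the individual rates with their mean and spread. Order the substrates by mean rate, leaving any that you cannot distinguish as ties.

If the fourth protein comes out clearly last, report it as the least efficiently modified under these conditions. It still counts as a substrate in vitro if its modified forms appear only when ligase is present.

In the chapter, state that the ranking was obtained with Cdc34 and does not by itself establish turnover in cells. If you later want to explain the difference, binding affinity, phosphorylation occupancy, folding and E2 preference are sensible places to look. You can make the ranking figure now.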